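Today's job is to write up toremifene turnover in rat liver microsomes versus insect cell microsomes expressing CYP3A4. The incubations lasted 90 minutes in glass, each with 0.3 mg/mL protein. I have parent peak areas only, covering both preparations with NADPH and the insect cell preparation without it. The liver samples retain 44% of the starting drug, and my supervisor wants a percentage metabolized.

First I need replicate liver incubations with and without NADPH, sampled from time zero. Then I can calculate 100 × (parent without NADPH − parent with NADPH) / starting parent entirely from liver values, treating differences within scatter as unresolved.

The insect control cannot substitute. Even with glass and identical protein, preparations can differ in background loss by tens of points, potentially my whole apparent turnover. How widely that occurs is uncertain, so I must measure it.

For now I will write "44% recovered, fraction metabolized undetermined" and offer no interim estimate.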